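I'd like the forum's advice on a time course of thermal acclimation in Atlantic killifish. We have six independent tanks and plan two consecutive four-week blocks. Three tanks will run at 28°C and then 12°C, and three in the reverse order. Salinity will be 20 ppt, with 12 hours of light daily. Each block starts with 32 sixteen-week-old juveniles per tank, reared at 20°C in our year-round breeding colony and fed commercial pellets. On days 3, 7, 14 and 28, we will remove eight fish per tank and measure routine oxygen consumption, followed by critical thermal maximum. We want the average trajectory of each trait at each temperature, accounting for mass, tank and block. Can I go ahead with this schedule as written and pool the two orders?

The main threat to pooling a crossover is carryover, because a fish acclimated to 28°C would not enter 12°C in the same state as one coming from 20°C. That requires the same animals to experience both temperatures, however. Here, four samplings of eight remove 4 × 8 = 32 fish, emptying each tank, and the second block starts with new juveniles reared at 20°C. Only the tanks cross over.

Age or season could still make the blocks differ. Both start with sixteen-week-old fish from a year-round colony, though, and light and salinity are fixed. Both temperatures also run in each block, so a general cohort difference is separable from temperature. Persistent tank differences are balanced because every tank receives both treatments.

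Testing could itself alter acclimation, since a critical thermal maximum trial can cause heat hardening. But tested fish have left the experiment, and oxygen consumption is measured first, so neither trait is affected by an earlier trial.

Density falls with sampling, and warm fish will probably grow faster. The removal schedule is identical in every tank and mass is in the model, so the trajectories remain comparable descriptions of each temperature under this husbandry. Fish sharing water are not independent replicates, but accounting for tank and block, with six tank runs per temperature as the replication, addresses that.

The schedule can go ahead as written, with the two orders pooled in the planned analysis. No meaningful order effect is expected, and confidence in that judgment is high.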